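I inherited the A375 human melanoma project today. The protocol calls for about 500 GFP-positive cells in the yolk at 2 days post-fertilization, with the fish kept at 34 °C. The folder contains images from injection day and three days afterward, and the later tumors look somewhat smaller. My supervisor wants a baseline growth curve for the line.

I'm tempted to call this a poor grower, but I've only seen it in yolk. Grafts there can gain, hold, or lose burden, and human melanoma can shrink by a third in yolk while doubling in the perivitelline space. Since experience varies between labs, I'll try both sites myself with one cell batch at 34 °C.

I also need daily pictures, labeled by fish age and continuing beyond day 3. Mouse B16 cells at 31 °C can reach around 170% by then (250% if tumor-repopulating), only to collapse at 5 to 6 days post-fertilization. Dexamethasone prevents that, making host immunity a plausible cause. I can't assume my cells share that peak.

I'll add up area × mean intensity across all foci, check that this B is proportional to known cell numbers, and plot percent of starting B. If I see a peak, I'll commit to that day and report B(peak)/B(0) plus B(final)/B(peak). Otherwise, B(final)/B(0) will do. Any drop gets a comparison of vehicle with a tolerated dose of dexamethasone.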